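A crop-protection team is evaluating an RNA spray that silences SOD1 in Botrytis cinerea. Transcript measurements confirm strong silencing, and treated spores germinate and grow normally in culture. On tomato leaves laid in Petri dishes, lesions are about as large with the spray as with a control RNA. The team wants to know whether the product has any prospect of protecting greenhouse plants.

**Question 1. Does this result justify abandoning the spray?**

No. Fungi with weakened ROS detoxification can infect detached tomato almost normally while struggling on attached leaves elsewhere. The dishes could be concealing useful protection.

**Question 2. Which experiment should decide?**

Apply both RNAs in parallel on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis, using ungerminated spores in three runs. At 48–60 hours, record lesion frequency and infected area beyond the droplet. Divide areas by the control mean for each host and run. Fit treatment, host and their interaction, accounting for run and plant, and report hosts individually if the interaction is supported. The guidance comes from limited work on deletion mutants, so pilot it for sprays and include attached tomato to check detachment itself.

**Question 3. What would link any protection to the plant's oxidative burst?**

Protection should shrink on RBOHD activation-impaired Arabidopsis. Calculate the spray/control lesion ratio there and divide it by the ratio on normal plants. A confidence interval above one supports the link, even when some protection remains.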